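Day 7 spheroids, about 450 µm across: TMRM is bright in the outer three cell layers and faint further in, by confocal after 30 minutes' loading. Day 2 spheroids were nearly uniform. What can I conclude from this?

You can conclude that less TMRM signal reaches the detector from the interior, but not yet that those mitochondria are depolarized. Day 2 spheroids are presumably smaller and looser, so they don't control for depth. There are three explanations, which can coexist:

1. Incomplete loading is my first bet. Outer cells take up the dye as it diffuses inward, and 30 minutes is short for a compact 450 µm spheroid. Try about 20 nM for 1, 2 and 4 hours at 37°C, keeping dye in the imaging medium. If the inner to outer ratio rises, load until it plateaus.

2. Light loss almost certainly contributes, since confocal signal often fades within 50 to 100 µm. In an XZ view, suspect this if the side facing the objective is much brighter than the far side. Compare cells at similar imaging depths, ideally against a uniformly expressed fluorescent protein, or use two-photon imaging.

3. The interior may really have lower potential. Spheroids this size can develop hypoxic or dying cores, although three layers in is rather shallow for that. Pimonidazole and cleaved caspase-3 staining on cryosections will show whether hypoxia or apoptosis matches the dim zone.

The quickest way to separate these is to stain some spheroids intact and then dissociate them, and dissociate others before staining. Run both promptly by flow with a dead-cell dye. A dim live population found only after intact staining points to loading, uniformly bright cells in both point to optics, and a dim population in both suggests biology. Include a control with about 10 µM FCCP to define depolarized signal. Dissociation reoxygenates cells, so it can erase a reversible hypoxic effect.

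If the gradient survives these checks, stain sections for TOM20, since fewer mitochondria also means less TMRM. If it remains ambiguous, quantify only the outer layers in size-matched spheroids. Seeding fewer cells to get small day 7 spheroids will also help separate age from size.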